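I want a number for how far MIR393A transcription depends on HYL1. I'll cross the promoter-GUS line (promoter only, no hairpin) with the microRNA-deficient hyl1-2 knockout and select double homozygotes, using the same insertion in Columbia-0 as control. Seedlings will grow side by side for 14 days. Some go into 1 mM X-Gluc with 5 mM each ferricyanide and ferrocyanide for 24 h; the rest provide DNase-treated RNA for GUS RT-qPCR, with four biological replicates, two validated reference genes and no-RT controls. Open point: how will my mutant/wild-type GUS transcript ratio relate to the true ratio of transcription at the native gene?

GUS RT-qPCR measures reporter RNA abundance, which is its rate of synthesis divided by its decay constant. Native pri-miR393a would accumulate in hyl1-2 simply because processing is impaired, but the reporter has no hairpin and escapes that effect. The same homozygous insertion also matches position and copy number. If HYL1 had no influence on the promoter, the expected ratio would be about one.

Disrupted small RNA pathways could conceivably alter GUS RNA stability. To mimic a twofold transcriptional change, however, they would have to change its half-life twofold relative to both reference genes. GUS is not a natural microRNA target, and HYL1 is largely dispensable for the siRNA pathways that silence transgenes. A large effect is therefore unlikely in a stably expressing line, and silencing introduced by the cross would usually show as patchy staining or disagreement between independent families. Feedback through auxin signalling is more plausible, but it would act on the native promoter too. It would make the dependence indirect without making the measurement wrong.

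The reporter also omits the native gene body and chromosomal setting. Any effect of HYL1 on elongation or termination that requires the hairpin would be missed. Nothing given indicates how much such an effect contributes, so the number should be described as promoter-driven transcription. Extending it to the complete locus would need a measurement of nascent RNA or polymerase occupancy there.

The mutant/wild-type GUS transcript ratio should approximately track the ratio of native promoter activity, with no correction for processing. A value of 0.5 would mean roughly half the promoter-driven transcription without HYL1, averaged over the seedling and including indirect effects. The number should come from RT-qPCR, with the 24-hour stain used to show where the promoter is active.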